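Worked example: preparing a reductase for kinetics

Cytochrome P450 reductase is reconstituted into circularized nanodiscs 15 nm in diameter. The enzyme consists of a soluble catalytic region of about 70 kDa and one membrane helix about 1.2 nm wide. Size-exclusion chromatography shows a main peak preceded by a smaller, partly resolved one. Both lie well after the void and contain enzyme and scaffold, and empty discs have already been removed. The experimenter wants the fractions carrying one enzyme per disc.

Discs with more protein normally elute first. That order can reverse when a wide, mostly buried protein crowds a closed belt, because another copy then expels much of the lipid and leaves a more compact particle. This enzyme, however, places only one helix in the membrane and carries nearly all its bulk outside.

A short calculation confirms that there is ample room. Subtracting 2 nm for the belt gives a bilayer 13 nm across, with an area of about 133 nm². At 0.6 nm² per lipid, its two leaflets hold around 440 lipids. Each helix covers a little over 1 nm² and displaces about four. A second enzyme thus leaves the bilayer essentially unchanged while adding 70 kDa in the surrounding solution, which increases the hydrodynamic radius.

The ordinary assignment applies. Take the leading peak as discs with two or more enzymes, and collect the centre and trailing side of the main peak for kinetics. Check the pool on a calibrated gel as usual, expecting one enzyme for every two scaffold molecules.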